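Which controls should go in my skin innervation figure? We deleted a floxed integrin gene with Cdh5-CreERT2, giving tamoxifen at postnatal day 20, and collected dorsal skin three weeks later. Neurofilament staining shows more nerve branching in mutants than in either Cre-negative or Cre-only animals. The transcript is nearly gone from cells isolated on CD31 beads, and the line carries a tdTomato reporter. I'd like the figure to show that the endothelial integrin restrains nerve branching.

Add a deletion with a driver that separates endothelium from perineurium before you call this endothelial. Perineurial cells ensheath nerve bundles and express enough VE-cadherin (Cdh5) to be recombined by your driver, and losing a receptor there can alter branching. Your controls keep the integrin in both cell types, so they cannot tell you which matters.

First, map tdTomato under your own tamoxifen schedule. Stain thick sections for CD31 and neurofilament, and step through single confocal planes. Look for labeled, CD31-negative tubes enclosing axons and S100β-positive Schwann cells. Neither a tubular outline nor VE-cadherin makes something a vessel. Concentrate on bundles of more than five fibers, since the thinnest nerves seldom have this sheath.

Next, find out whether perineurium expresses the integrin and loses it after induction. Your beads discarded those cells, so sort on tdTomato and identify them by Krt19, Slc2a1, Itgb4 and Perp without Pecam1. Check any labeled Schwann and mural cells too. If the non-endothelial cells never express the gene, or demonstrably keep it, your reading is reasonable.

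Otherwise, the second driver is the experiment that counts. Krt19-CreERT reaches perineurium and spares skin vessels. Its labeling is sparse, so count branch points per reporter-positive nerve structure in mutants and reporter-bearing controls. Match hair cycle stages, because nerves remodel with the cycle, and check follicle morphology and cycling, because follicles also recombine. Extra branching would support a perineurial role, but no change could just mean too few cells were hit. An endothelial claim needs a driver you have verified to spare perineurium.

The evidence for perineurial effects on branching is thin and concerns one receptor, Alk1, so your cross could go either way. Meanwhile, write: "The integrin is required in Cdh5-expressing cells, which in skin include endothelium and perineurium; these data do not separate their contributions."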